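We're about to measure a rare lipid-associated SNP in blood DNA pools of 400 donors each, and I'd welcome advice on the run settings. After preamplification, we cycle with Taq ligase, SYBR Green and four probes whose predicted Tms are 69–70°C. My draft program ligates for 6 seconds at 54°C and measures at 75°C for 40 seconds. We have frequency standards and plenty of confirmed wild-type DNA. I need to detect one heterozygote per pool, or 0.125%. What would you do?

Trim the 75°C measurement to the minimum that gives dependable fluorescence, which may be 15–30 seconds depending on your instrument. Count it as additional ligation time. Although the probes are nominally melted, transient pairing apparently lets the enzyme make false products, which amplify and could bury a lone heterozygote. Both of your limits can worsen around threefold over ten seconds while efficiency looks normal.

Next, remove bases from one probe per strand until its Tm is 65–67°C. Keep the product's Tm at least 10°C above the probes', and prepare reactions on ice. Settle the timing before trying other enzymes.

Support for the size of the gain comes from a single SNP, so measure yours. For each candidate program, obtain the mean Ct (m) and standard deviation (s) of about 25 wild-type samples, and fit your standards as Ct = a + b × log10(frequency). Evaluate 10^((m − k × s − a)/b) at k = 3 for detection and k = 10 for quantification. Proceed when detection falls clearly below 0.125% and known genomic mixtures read accurately.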